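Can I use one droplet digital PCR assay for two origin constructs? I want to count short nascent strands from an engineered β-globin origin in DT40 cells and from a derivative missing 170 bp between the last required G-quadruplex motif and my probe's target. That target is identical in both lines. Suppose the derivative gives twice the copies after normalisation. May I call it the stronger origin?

**Best answer:** You could be crediting the origin for a change in measuring position. Your target now sits 170 bp nearer the motif. In nascent strand qPCR of a shortened β-globin origin in DT40, a shift of about that size roughly doubles the signal. Droplets may give a different ratio, but they still count the target wherever it lies.

Design a second assay about 170 bp further into the derivative's flank, restoring the parent's motif-to-amplicon distance. Calibrate each assay on its line's genomic DNA, and judge strength from the derivative's new assay against the parent's original one.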